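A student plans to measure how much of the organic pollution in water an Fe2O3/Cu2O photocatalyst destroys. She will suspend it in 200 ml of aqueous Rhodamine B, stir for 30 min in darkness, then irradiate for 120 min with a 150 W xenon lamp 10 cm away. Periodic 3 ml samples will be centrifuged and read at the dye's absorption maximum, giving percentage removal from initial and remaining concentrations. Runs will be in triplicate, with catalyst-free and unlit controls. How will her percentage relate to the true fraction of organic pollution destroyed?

Absorbance at Rhodamine B's maximum, near 554 nm, measures how much of the intact chromophore remains in solution. Destroying the organic pollution means converting its carbon to carbon dioxide, so the question is whether losing colour keeps pace with losing organic carbon.

It does not. Rhodamine B has 28 carbon atoms, and oxidising all of them takes many successive reactions, whereas one early attack on the conjugated ring system can remove the colour. Stripping off the ethyl groups also shifts the peak towards 500 nm, lowering the reading while leaving the aromatic skeleton intact. The resulting aromatic fragments and small organic acids absorb little at 554 nm, and they generally disappear much more slowly than the dye. After two hours, a nearly colourless solution could still contain most of its original organic carbon.

Her controls answer other questions. The dark period and unlit runs estimate adsorption onto the catalyst, the catalyst-free runs measure bleaching by the lamp, and the triplicates establish precision. None of them detects colourless products, so the error remains in every run and always favours the catalyst.

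To find the size of the gap, she should measure total organic carbon in particle-free samples from the starting solution, after dark equilibration and after irradiation, using the unlit control to allow for adsorption. Full spectra would reveal a shifting peak, but could not account for the carbon.

Her percentage will therefore overestimate the fraction of organic pollution destroyed, probably by a wide margin, and she should report it as decolourisation of Rhodamine B.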